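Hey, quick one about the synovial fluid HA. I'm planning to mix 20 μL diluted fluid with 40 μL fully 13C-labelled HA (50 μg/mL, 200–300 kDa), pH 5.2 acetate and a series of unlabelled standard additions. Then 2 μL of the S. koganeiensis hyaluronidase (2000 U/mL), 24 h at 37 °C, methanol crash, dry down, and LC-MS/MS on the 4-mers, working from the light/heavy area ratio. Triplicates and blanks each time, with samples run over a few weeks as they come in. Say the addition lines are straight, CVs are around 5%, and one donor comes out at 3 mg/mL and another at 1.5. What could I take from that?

You could take it that the first donor's fluid really has about twice the HA concentration of the second, roughly 3 versus 1.5 mg/mL once dilution is accounted for. With CVs around 5%, that gap is far beyond your measurement scatter.

Over a few weeks I'd wonder about the enzyme losing activity, or one fluid inhibiting it more than another. But your labelled standard is polymeric HA added before digestion, so it meets the same enzyme in the same tube. A weaker digest lowers light and heavy 4-mers together and leaves their ratio essentially unchanged. To distort it, the enzyme would have to favour one HA pool substantially, and about 4 U for 24 hours on microgram amounts leaves little room for differences in chain length or access to matter. The label also tracks losses in the methanol crash and ion suppression, while the standard additions calibrate each fluid in its own matrix. I'd report both values as total HA with their uncertainties and compare them directly across run dates.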